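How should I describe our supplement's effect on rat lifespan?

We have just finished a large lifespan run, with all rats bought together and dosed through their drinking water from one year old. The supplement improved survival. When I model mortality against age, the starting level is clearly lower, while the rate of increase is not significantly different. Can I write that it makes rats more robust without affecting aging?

Not yet. A nonsignificant slope difference shows little unless its interval is narrow around zero. More importantly, even tight intervals describe only that batch of rats. In the Gompertz model, h(t) = a·exp(bt), level and slope work like a seesaw. Slightly different early mortality next time could move the same benefit from a into b.

Write, "The supplement extended survival; its separate effects on baseline hazard and demographic aging require replication." Support that with Kaplan–Meier plots and a Cox hazard ratio, starting both groups at the first dose. List a and ln(2)/b, the mortality doubling time, side by side with intervals. Probe them by plotting the fits over the data, delaying entry, and censoring the last survivors.

To earn your stronger sentence, run an independent batch and fit it on its own. Test the difference between treatment effects on slope with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat for log(a). You need similar baseline reductions and slope effects tightly around zero. This warning rests on sparse mouse evidence, so the repeat also checks it in rats.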